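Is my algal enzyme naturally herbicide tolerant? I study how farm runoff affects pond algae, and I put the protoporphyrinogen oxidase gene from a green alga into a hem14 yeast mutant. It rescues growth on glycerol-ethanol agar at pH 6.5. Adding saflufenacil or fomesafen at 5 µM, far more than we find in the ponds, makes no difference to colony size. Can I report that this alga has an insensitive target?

Not yet, because yeast carrying a sensitive enzyme could look identical. Pond concentrations are no guide here. Yeast plates can require hundreds of times the concentration that halves purified enzyme activity, and the best pH differs between herbicides.

Put a known sensitive plant PPO in the same vector and host. Plate it at pH 3 and pH 6, adding the acid to cooled, autoclaved agar. For saflufenacil, try 250, 500 and 1,000 µM, watching for precipitation, and expect stronger inhibition at pH 3. If you add carfentrazone, try 50, 100 and 200 µM, and expect pH 6 to work better. These ranges are not established for algal enzymes, so rely on your own titration.

Once the reference barely grows, test your algal construct beside it. Use about four independent transformants and herbicide-free plates with identical pH and solvent.

You may never find such conditions for fomesafen, which can inhibit PPO strongly without affecting yeast at either pH. In that case, healthy colonies say nothing about tolerance, and you should measure inhibition of the algal enzyme directly.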